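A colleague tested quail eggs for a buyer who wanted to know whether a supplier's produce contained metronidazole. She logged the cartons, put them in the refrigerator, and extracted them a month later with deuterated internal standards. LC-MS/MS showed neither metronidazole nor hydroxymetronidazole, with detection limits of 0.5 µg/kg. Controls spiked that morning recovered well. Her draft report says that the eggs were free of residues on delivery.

The month between delivery and extraction was spent in a refrigerator, and that undermines the conclusion. In hens' eggs, such a wait can remove over half the metronidazole and about three quarters of its metabolite. Multiplying by planning fractions of 0.4 and 0.25, an egg delivered with 1 µg/kg of each would fall below both her limits. The evidence is limited even for hens, and quail eggs need their own check, but she cannot assume stability. Her internal standards and spikes went in after storage, so they say nothing about it.

She should report "not detected after one month of refrigeration", state the temperature, and request new eggs. On arrival, she should homogenise them, assay a portion, and freeze single-use aliquots at −20 °C. If refrigeration is unavoidable, she needs a preparation and validated calibration reaching comfortably below the predicted remainder.

To check retention in quail eggs, she can divide replicate stored results by initial ones, ideally using eggs from dosed birds. No calculation can rescue the existing negatives.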